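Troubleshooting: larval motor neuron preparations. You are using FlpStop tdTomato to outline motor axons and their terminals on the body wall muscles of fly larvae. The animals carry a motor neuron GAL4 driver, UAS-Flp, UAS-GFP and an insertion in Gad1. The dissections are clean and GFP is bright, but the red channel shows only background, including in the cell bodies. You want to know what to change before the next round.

The red signal is transcribed from inside the host gene, whereas GFP comes from a separate site. A cell that shuts down the host locus may shut down tdTomato with it, even with ample GAL4 and Flp. These motor neurons are glutamatergic, and Gad1 marks GABAergic cells, so healthy stocks could give this result.

Start by checking host-gene expression for every allele you might use. For outlining these axons, try an insertion in a gene they express, such as VGlut, bearing in mind that inversion disrupts that copy. A reporter at a permissive landing site is another option.

Before discarding the Gad1 stock, cross it to nSyb-GAL4 with UAS-Flp and inspect the central nervous system. Expect only a subset of neurons to label. If everything stays dark, suspect the stock or cross. Alongside, test your driver with an allele known to label motor neurons. Failure there points to the driver, Flp or staining.

If both controls label, record a true zero for labelling, with inversion unknown. Silencing is an unconfirmed explanation drawn from adult visual neurons, so let these controls decide.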